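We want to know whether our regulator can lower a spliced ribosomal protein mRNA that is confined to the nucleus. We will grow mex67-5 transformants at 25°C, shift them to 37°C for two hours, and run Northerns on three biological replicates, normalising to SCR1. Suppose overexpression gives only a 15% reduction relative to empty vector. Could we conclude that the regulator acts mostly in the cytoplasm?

Many would worry that the loading reference will decay during the shift, but SCR1 is a stable noncoding RNA that suits this job. My concern is that your zero point comes from heavily perturbed cells. When a baseline already contains a change like the one being tested, only the leftover difference gets credited to the treatment. Immune cells in collagen can drift outward even in a supposedly gradient-free control, possibly because the gel adsorbs attractant, and subtracting that drift understates their directed migration.

For you, the export block could deplete the mRNA before the regulator has much to act on. That 15% might conceal strong nuclear repression, and you would place the activity in the wrong compartment.

The specific danger is that the nuclear exosome can degrade retained mRNA. Not every lab finds this, so first compare empty vector in mex67-5 and in mex67-5 rrp6Δ, which lacks one of its nucleases. If the spliced band recovers, work in the double mutant and confirm nuclear retention by in situ hybridisation. Sample at 15, 30, 60 and 120 minutes, choosing the earliest point when cytoplasmic mRNA has largely decayed and the control remains strong. Then calculate repression as 1 − S(construct)/S(empty vector), where S is normalised spliced RNA, and compare it with repression before the shift.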